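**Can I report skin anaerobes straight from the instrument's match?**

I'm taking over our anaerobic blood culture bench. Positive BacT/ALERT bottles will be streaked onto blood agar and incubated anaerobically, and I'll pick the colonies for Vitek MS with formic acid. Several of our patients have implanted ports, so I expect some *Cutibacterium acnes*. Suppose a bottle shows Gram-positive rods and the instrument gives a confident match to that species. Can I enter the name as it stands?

**Best answer**

A MALDI-TOF identification depends on enough bacterial protein reaching the spot in a readable form, so the same organism can succeed with one preparation and fail with another.

That matters when people identify organisms directly from the bottle. When BacT/ALERT broth is lysed with alkaline detergent, filtered and read on Vitek MS, most species identify well, but *C. acnes* goes unidentified even with formic acid. *Neisseria meningitidis* often fails too, at least in seeded bottles. Results differ between labs, so anyone using that preparation should compare direct and colony results for these species in their own system, and keep a subculture running from every positive bottle.

You, however, are picking colonies. Your cells never meet the lysis buffer, and you don't have to recover them from dilute broth or lift them off a filter. Colonies of *C. acnes* identify on the very instrument and database that miss it in the direct preparation. Whatever causes that failure, your procedure is already the one used to resolve it.

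Your normal routine is all you need:

1. Gram stain the positive broth and streak it onto your plates.
2. Incubate anaerobically until there are colonies large enough to pick. This species grows slowly and may take more than 48 hours.
3. Smear a thin layer from one isolated colony onto the target slide.
4. Add formic acid and let it dry, then add matrix and let that dry.
5. Read the slide with the usual calibrant and apply your usual acceptance criteria.

A confident match from a colony that showed Gram-positive rods is an ordinary, reportable result. Enter it as *C. acnes*.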